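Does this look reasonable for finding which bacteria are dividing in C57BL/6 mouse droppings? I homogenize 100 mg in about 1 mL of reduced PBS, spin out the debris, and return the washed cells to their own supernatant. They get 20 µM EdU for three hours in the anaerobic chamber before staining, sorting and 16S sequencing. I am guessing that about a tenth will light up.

You would probably see almost no positives and wrongly call the community dormant. Tenfold-diluted fecal supernatant gives essentially no labeling in three hours, probably because it cannot support replication.

Mix your supernatant 1:1 with reduced BHI containing hemin, which labels comparably to pure broth. Replace your guess with a measured fraction, subtracting a clicked no-EdU control. Run a pure-broth tube too, and suspect the medium if only that tube labels.

Your sequences will then show which taxa have replication potential in that mixture, which may differ from those dividing in the gut.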